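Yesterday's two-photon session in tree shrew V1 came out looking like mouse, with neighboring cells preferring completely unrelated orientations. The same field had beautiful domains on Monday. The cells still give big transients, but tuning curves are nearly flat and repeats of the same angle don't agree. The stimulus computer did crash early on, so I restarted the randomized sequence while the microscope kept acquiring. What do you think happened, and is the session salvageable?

Most likely the restart misaligned your stimulus labels and imaging frames. Averaging mislabeled trials flattens tuning and randomizes preferences. It's probably salvageable if you can recover the order.

1. Back up the logs, then locate the restart using the photodiode, triggers or the gap in evoked activity.
2. Align subsequent trials to the new log, or regenerate the sequence from its seed. Treat pre-crash trials separately.
3. Compare odd and even repeats. Agreement, plus Monday's domains returning, confirms the fix.
4. If timing is uncertain, slide the sequence to maximize repeat agreement, validating on held-out trials.

If the order is lost, repeat the session. Decoding labels from Monday's map would make any tuning claims circular.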